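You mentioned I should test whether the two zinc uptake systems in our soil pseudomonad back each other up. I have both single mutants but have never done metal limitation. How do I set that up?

Make the double mutant, then compare it with the parent and both singles in low and normal zinc. If the systems back each other up, the singles should grow fairly well in low zinc while the double does much worse. You can work out the conditions while building it.

- Use a defined medium such as MOPS with glucose or succinate, leaving out zinc but keeping iron. Prepare it with ultrapure water in disposable plastic, since glass leaches zinc.
- Contaminating zinc often supports full growth, so try EDTA at 0, 10, 25, 50, 100 and 250 µM. Choose the highest dose that barely affects the parent.
- Preculture overnight without added zinc to run down stores, wash twice and inoculate at an OD600 of 0.01.
- Follow growth with shaking at 28 to 30 °C for 24 to 48 hours, using three independent cultures.
- Include a zinc rescue at your chosen dose, starting at 10 to 25 µM ZnSO4. Test iron and manganese separately, since EDTA binds those too.

Add about 50 µM zinc while constructing the double so that you don't select suppressors. Once you have a defect, confirm that restoring either system rescues it.

If even the double grows normally, passage it once more in low zinc. If it still matches the parent when zinc limits both, look for a third uptake route.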